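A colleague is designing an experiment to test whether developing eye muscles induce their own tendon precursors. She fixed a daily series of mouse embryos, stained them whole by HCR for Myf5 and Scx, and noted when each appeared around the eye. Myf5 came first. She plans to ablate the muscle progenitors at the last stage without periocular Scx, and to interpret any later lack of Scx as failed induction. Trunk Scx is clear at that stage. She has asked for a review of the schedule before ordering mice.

The schedule should wait until both onsets have been measured on fresh-frozen sections. It assumes that Scx is still off on the day of ablation, but fixed whole mounts can hide weak early expression in facial mesenchyme. If Scx is already present, a failure to maintain it would be mistaken for a failure to induce it. Clear trunk staining offers no assurance about the orbit, and neither would a repeat with more probe.

She should take the following steps, treating the settings as starting values.

1. Harvest embryos at the proposed ablation stage and on either side of it. Dissect promptly in chilled, RNase-free PBS, staging by anatomical landmarks.
2. Freeze the heads at once, without fixative, in OCT on dry ice, and hold them at −80°C.
3. Mount an unbroken series of 12–20 µm sections spanning the orbit on charged slides.
4. Apply cold 4% paraformaldehyde for around 15 minutes. Dehydrate through 50%, 70% and two rounds of 100% ethanol, allowing five minutes per bath, and rinse with PBS. Begin without protease.
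5. Prehybridize for 10–30 minutes at 37°C, then carry out HCR with both probe sets at 4–16 nM, tuned for signal over background in the earliest positive orbit.
6. Acquire confocal images with unchanged settings, reserving a low-autofluorescence channel for Scx.
7. Demand signal above no-probe background in adjoining sections from several embryos. Check position and further markers, since early Scx is not confined to tendon cells.
8. Move earlier until sections are negative, and document each first detection with its preparation. A positive youngest stage means onset then or earlier.

If a stage with Myf5 alone survives, she can schedule the ablation there. If both appear together, the order is unresolved and this series supplies no such window. Little is known about how widely whole mounts lag, so the sections may yet support her original date.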